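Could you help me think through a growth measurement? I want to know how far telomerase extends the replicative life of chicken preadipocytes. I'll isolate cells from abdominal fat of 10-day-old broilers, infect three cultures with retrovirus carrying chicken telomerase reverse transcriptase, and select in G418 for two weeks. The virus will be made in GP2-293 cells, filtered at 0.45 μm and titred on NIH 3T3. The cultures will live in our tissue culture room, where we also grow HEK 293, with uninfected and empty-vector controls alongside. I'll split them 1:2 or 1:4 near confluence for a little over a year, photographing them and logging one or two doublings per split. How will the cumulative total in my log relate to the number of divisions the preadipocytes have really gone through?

A culture that regains the same density after a 1:2 split has doubled once, and after a 1:4 split twice, so your log measures net population doublings. Cells that die, fail to attach or stop dividing leave the others to make up the difference.

Could a year beside HEK 293 leave you counting human cells? Filtration removes the packaging cells, so it would take a handling accident. Small, clustered 293 cells also look quite different from fibroblast-like preadipocytes, and a takeover should show in your photographs and as abruptly faster growth. It is unlikely to pass unnoticed in three separately handled cultures with controls alongside.

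Your total should therefore be a reasonable measure of the preadipocytes' population doublings and a conservative estimate of the divisions in surviving lineages. The gap will be modest during healthy growth and wider during G418 selection and near senescence. Split at a consistent density, count from the same starting point, and take the lifespan extension as the doublings gained over the empty-vector cultures, which share the selection step.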